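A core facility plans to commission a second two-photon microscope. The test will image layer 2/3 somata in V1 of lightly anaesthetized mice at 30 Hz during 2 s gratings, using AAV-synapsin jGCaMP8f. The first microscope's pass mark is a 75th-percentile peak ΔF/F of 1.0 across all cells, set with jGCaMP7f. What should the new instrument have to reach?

A grating peak reflects a spike train, converted to fluorescence by the indicator and then sampled in frames. Single-spike size therefore does not fix it: in this preparation, 8f beats 7f on single spikes yet gives roughly 0.4 times the grating peak.

Write the measured peak as instrument factor × R(indicator, stimulus, frame rate). Dividing one microscope's result by the other's isolates the instrument only when R cancels, so all three must match.

Record 8f controls on the first microscope with identical gratings, frame rate and analysis. Use their 75th percentile, probably near 0.4, as the new instrument's target.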